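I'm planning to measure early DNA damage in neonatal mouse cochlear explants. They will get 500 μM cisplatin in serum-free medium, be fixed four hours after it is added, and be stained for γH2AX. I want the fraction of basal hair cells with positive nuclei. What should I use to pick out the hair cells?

You would be identifying cells by a protein after giving them a damaging drug. That goes wrong when the injury has depleted the protein, because the worst affected cells then escape the count. After 24 hours at your dose, MYO7A is barely detectable in hair cells that remain intact, probably because protein synthesis is inhibited, and survival has to be scored from phalloidin and nuclei.

But the fading takes time, and you are fixing at four hours. MYO7A is unchanged then, even at 750 μM. Use ordinary MYO7A immunostaining to identify your hair cells, score each nucleus for γH2AX, and report the positive fraction in matched basal regions.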